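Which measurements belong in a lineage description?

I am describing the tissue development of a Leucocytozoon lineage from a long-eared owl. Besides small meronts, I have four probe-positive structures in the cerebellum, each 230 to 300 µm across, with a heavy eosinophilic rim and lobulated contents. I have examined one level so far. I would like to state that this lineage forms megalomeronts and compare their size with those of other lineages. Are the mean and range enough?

Best answer: They are enough once you know what you measured. Your lobules could be separate meronts sharing a blood vessel, with the rim being its wall. You would then be comparing vessel contents with individual parasites, and claiming a stage you had not seen. Neither size nor probe signal resolves this.

Cut consecutive 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, checking that ordinary vessels stain. See whether the rim has labeled smooth muscle or pericytes. Then look for lining cells, red cells within an intact rim, and branches joining capillaries. You need agreement, because myofibroblasts can make a true capsule actin-positive.

Also search deeper for a central body, the hugely enlarged host nucleus. Include a structure in your megalomeront statistics only if it occupies one cell with that nucleus. Describe actin-positive structures with vascular anatomy as intravascular meront clusters, measured separately, and leave the rest unstaged.

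How often clusters occur is unknown and the criteria are provisional, so include serial photographs that let readers check your interpretation.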